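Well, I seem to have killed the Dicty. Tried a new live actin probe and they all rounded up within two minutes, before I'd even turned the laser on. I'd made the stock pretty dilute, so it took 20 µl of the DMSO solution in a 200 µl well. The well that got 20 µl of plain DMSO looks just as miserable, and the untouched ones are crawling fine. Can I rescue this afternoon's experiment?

Yes, very likely. You gave them about 9 to 10% DMSO, and your solvent control shows that this alone explains the rounding. Aim for 0.1 to 0.2%, and try to stay at or below 0.5%, which is 1 µl per well.

Start with fresh cells or your untouched wells, keeping one as a reference.

- If you have probe left, make a stock 50 to 100 times stronger. Premix it into imaging buffer, then exchange that onto the cells so they never meet neat DMSO.
- If you only have the dilute stock, try 1 µl per well, and perhaps 2 µl as an upper limit, for 30 to 60 minutes. A twentieth or a tenth of the intended dose may still give usable signal.
- If that's too dim, use today to establish DMSO tolerance, or image a Lifeact or LimEΔcoil reporter strain if you have one.

Meanwhile, wash the rounded cells gently two or three times and give them 30 to 60 minutes. Dicty often recover from a brief exposure, though I'd only use those wells for setting focus and exposure.

Keep a matched DMSO control and check that the cells are crawling before you turn the laser on. If only the probe well rounds up this time, lower the probe concentration.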